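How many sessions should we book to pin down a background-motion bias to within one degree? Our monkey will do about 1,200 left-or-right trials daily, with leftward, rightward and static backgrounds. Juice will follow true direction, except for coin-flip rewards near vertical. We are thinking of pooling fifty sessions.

Pooling assumes a fixed quantity, but your subject is being paid to reduce this one. When measurement doubles as training, more data can take you further from the answer.

Outside your coin-flip zone, each moving background still causes errors mainly in one direction, so the monkey benefits from answering against it. Expect substantial shrinkage over a few tens of sessions, depending on learning rate. Fifty could give you a tight interval around an underestimate.

Fix the rewards before the calendar. Run a joint online fit with informative priors, a perceptual shift per background (zero for static) and one shared decision bias. After each trial, move each reward boundary to its estimated shift alone. Then choose the session count from the day-to-day scatter: a standard deviation of five degrees needs about 25 independent sessions for a one-degree standard error. Before pooling, check that the estimates aren't trending toward zero.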